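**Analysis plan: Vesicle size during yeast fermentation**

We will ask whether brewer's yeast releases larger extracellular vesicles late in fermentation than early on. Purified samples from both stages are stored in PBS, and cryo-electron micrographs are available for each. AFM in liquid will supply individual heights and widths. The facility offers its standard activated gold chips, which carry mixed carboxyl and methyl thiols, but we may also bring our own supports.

**Support.** Primary measurements will use fresh mica incubated successively with 0.01% poly-L-lysine, 0.2% glutaraldehyde and sample, for 30 minutes apiece with PBS rinses. We expect higher capture and less spreading than with EDC/NHS on the facility's chips. Such chips can shrink apparent diameters by around half, possibly by breaking or selecting vesicles, and could thereby hide a late increase in size.

**Calculation.** About 100 particles per sample will be measured for height H and half-height width W. For rounded particles much taller than the tip radius r, we will take D = W cos θ − 2r(1 − sin θ), with θ the tip half-angle. Suspension diameter will be estimated as (D²H)^(1/3).

**Acceptance.** Because the surface preference is only weakly established and may not extend to yeast, each distribution must agree with its micrographs. We will also plot H/D against diameter to detect greater flattening of large vesicles. Low coverage with an absent upper size range will trigger preparation on another surface, since volume correction cannot replace lost particles. Shapes will be labeled as immobilized.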